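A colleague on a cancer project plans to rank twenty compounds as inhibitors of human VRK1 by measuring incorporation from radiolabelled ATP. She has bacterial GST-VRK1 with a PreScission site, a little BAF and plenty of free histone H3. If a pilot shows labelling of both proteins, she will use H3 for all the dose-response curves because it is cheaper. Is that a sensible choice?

She should use BAF. In this assay, the fusion labels free H3, but VRK1 with its GST removed does not detectably do so, although it labels BAF just as well. Her pilot would look convincing, and she would then rank compounds against an activity that depends on the GST preparation.

Before committing compounds, she should cleave some enzyme with GST-tagged PreScission protease for 22 hours at 4 °C and remove the protease and free GST on glutathione resin. The pilot then becomes cleaved and intact enzyme, at equal molarity, on both BAF and H3, exposed together below saturation. She should expect matching BAF bands and an H3 band only from the fusion.

Is the switch sure to solve the problem? She can rely on BAF labelling being VRK1's own activity, since it survives tag removal unchanged. Why the fusion labels H3 is unknown, but her choice does not require that explanation. She should make more BAF and build the curves on it.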